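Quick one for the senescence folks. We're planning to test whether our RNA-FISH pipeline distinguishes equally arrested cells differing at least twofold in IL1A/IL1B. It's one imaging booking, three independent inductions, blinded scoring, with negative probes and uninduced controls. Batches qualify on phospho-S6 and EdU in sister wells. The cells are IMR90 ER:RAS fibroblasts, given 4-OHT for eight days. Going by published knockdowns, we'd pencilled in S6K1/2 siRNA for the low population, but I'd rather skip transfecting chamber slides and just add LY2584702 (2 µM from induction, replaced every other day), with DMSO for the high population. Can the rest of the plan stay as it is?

From the first hours of 4-OHT exposure, a fibroblast in the treated chamber experiences rising RAS activity alongside S6K inhibition. Over the next days it proliferates briefly, arrests and builds its inflammatory program. Unlike a cell given siRNA, it retains both kinase proteins. LY2584702 is principally characterized as an S6K1 inhibitor, so residual S6K2 activity or functions independent of catalysis could preserve signaling that a double knockdown would remove. Meanwhile, NF-κB and C/EBPβ can continue driving IL1A and IL1B, with IL-1 feedback amplifying whatever expression escapes.

Replacing the drug every other day limits the risk of its running out, and matching DMSO changes remove secreted cytokines equally from the high population. Inhibition from induction might alter entry into arrest, but the sister-well EdU measurement already covers that.

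On day eight, however, a cell could have low phospho-S6, incorporate no EdU and still contain nearly as much IL1A and IL1B RNA as its control. It would pass both qualifications. Even reduced cytokine production would not settle the matter, because this pathway also regulates translation, whereas the probes count transcripts.

That cell is then fixed, hybridized and scored. Negative probes establish background, uninduced controls show induction, and blinding prevents biased scoring, but none establishes a twofold gap between the induced populations. If the images look alike, an insensitive pipeline cannot be distinguished from an accurate measurement of similar samples. Three inductions would repeat the ambiguity and consume the only booking. The inhibitor may well work, but the expected difference was borrowed from another perturbation.

The plan therefore needs one addition before the swap is relied upon: RT-qPCR for IL1A and IL1B in day-eight sister wells from each induction, read before imaging. If both transcripts differ by at least twofold with comparable arrest, image the inhibitor slides as planned. If they do not, move the booking and prepare the low population with S6K1/2 siRNA, held to the same transcript criterion.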